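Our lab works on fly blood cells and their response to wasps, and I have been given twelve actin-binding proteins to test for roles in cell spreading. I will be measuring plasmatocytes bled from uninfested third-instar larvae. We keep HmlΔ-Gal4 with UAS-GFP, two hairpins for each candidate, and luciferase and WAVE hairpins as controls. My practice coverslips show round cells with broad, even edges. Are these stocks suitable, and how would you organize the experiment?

Your stocks are suitable. They would cause trouble if you were scoring wasp-induced lamellocytes, because HmlΔ-Gal4 is off in those cells and WAVE depletion leaves their shape looking normal. That experiment calls for Tep4-Gal4 and a control such as frl RNAi. You, however, are measuring plasmatocytes from uninfested animals. They express HmlΔ-Gal4 through larval life and need WAVE and Arp2/3 to build their lamellipodia, so the standard design applies.

1. Cross your driver to each candidate hairpin and to both controls. Rear all crosses together at 25°C and at similar density.
2. Collect third instars of matching age, rinse them, and bleed them into Schneider's medium.
3. Give the cells one hour on glass coated with 0.5 mg/ml concanavalin A. Keep this interval constant, since area depends on spreading time.
4. Fix, stain with phalloidin, and photograph isolated GFP-positive cells at identical settings, with the genotypes concealed from whoever picks the fields.
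5. Record area and calculate circularity as 4π × area / perimeter². A smooth disc scores near one, and a spiky cell scores much lower.
6. Inspect the controls first. Luciferase cells should resemble your practice coverslips, while WAVE cells should lose their broad edges and turn spiky. If they do not, troubleshoot that batch before reading the candidates.
7. Repeat with independent crosses, and compare replicate averages with luciferase, since cells from one bleed are not independent observations.

Accept a hit when both hairpins change shape in the same direction. If only one does, a third hairpin or a mutant can help distinguish weak knockdown from an off-target effect. Before concluding that a protein has no role, confirm its loss by antibody staining where possible, using luciferase cells processed alongside as the reference.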